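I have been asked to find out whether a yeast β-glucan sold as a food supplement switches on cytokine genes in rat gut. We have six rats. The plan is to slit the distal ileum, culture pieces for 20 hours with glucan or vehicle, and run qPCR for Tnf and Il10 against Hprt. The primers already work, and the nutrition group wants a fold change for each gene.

Before labeling tubes, I should think about where the cells will be after 20 hours. Cultured ileum loses villi into the medium, and their epithelium and immune cells go with them. Those fragments can hold the entire detectable response. If I extract only the piece I can pick up, I could call the glucan inactive, and the wall would still give me plenty of RNA and normal Hprt values. Each well therefore needs two RNA tubes.

1. I will cut 1-cm pieces and sort them by whether they carry a Peyer's patch, since villi from patch-bearing pieces can respond more strongly. Each rat supplies a glucan and vehicle pair of each kind.
2. With the plate on ice at harvest, I will lift out each piece, rinse it gently in cold PBS, and keep that liquid.
3. I will take up all the medium through a wide-bore tip, rinse the well, and combine the medium with both rinses.
4. I will spin this at about 500 × g for five minutes at 4 °C, save the supernatant for cytokine protein, and lyse the pellet at once.
5. I will homogenize the remaining wall in its own tube, because mixing it with the pellet would dilute a villus response.

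For each fraction and kind of piece, ΔCq is the cytokine Cq minus the Hprt Cq, and fold change is 2^−(glucan ΔCq − vehicle ΔCq). My replicates are the six rats.

The evidence for this is limited and comes from mice, and the spin is only a starting point. In a pilot, I will look for villi in the pellet under the microscope and spin longer if any stay suspended. I will also compare pellet RNA yield and integrity between groups, in case glucan changes shedding or survival. If all fractions are flat, I will try earlier harvests and confirm that the glucan is active.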